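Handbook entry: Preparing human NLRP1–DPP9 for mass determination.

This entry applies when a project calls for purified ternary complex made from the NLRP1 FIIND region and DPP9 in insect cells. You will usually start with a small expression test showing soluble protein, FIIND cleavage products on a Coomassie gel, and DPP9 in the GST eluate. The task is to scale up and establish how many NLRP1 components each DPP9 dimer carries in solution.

1. Express UPA from its own virus, because this decides whether the preparation works. Coinfect with SUMO–UPA, DPP9 and protease-cleavable GST–FIIND (residues 1064–1376). The complex requires a free UPA in addition to a complete FIIND. Cleavage bands on a denaturing gel do not show that any is available, since native cleaved FIIND remains one stable particle.

2. Confirm that SUMO joins residue 1213 without a linker. Endogenous SUMO proteases then generate the authentic UPA N-terminus, which inserts into the DPP9 active site.

3. Choose M1184V FIIND where possible, as it is almost entirely monomeric. Wild type works, but gives largely uncleaved oligomers that carry some DPP9 with them.

4. Grow a control lacking SUMO–UPA. Experience differs between laboratories, so verify the requirement with your own material.

5. Purify both batches by GST capture, tag removal and gel filtration. Reject void and oligomer fractions, which distort masses. Expect even the control to look successful here, because FIIND alone binds DPP9. That binding survives Val-boroPro and does not need cleavage.

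6. Run the pooled fractions on SEC–MALS at 0.5–1 mg/ml. Dilution separates the rapidly exchanging binary pair, whose Kd is about 2–4 µM. With F as the free FIIND concentration, the occupied fraction is F/(Kd + F), or about 15% at 0.5 µM. The control should therefore give DPP9 dimer at 190–200 kDa and a small FIIND peak.

7. Fit the two parts of the three-virus sample's double peak separately, since a single fit averages different species. Allow 200 kDa per DPP9 dimer, 35 per FIIND and 18 per UPA. A leading peak of 250–265 kDa matches one loaded protomer. Loading both would give about 306 kDa.

8. Accept the batch if the heavier species depends on added UPA. Record the stoichiometry as inferred, because the peaks overlap and occupancy may change with concentration or on cryo-EM grids.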